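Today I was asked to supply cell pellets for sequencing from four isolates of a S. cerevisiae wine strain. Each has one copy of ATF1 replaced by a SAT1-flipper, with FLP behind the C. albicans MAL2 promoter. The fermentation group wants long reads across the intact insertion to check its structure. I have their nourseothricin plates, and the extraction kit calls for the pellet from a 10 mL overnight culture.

What I really need is plenty of cells that still hold the cassette, and selective agar is the safer source. This construct supports growth of S. cerevisiae on nourseothricin plates but only poor growth in broth with the drug. Its promoter is leaky, so FLP probably keeps generating sensitive cells. A plain YPD overnight could accumulate cells lacking the very insertion we want to read.

I will streak the isolates beside their parent on YPD with 10 or 75 µg/mL nourseothricin, keeping a dose that blocks only the parent. After two or three days at 30 °C, I will make several 2 × 2 cm patches per isolate on the same medium. A day or two later, I can scrape them into water and spin them down. Before submitting DNA, I will check both junctions and look for the short excision product with flanking primers.

The broth observation is qualitative and comes from W303. One spare selective tube will show whether this wine strain behaves similarly, but my pellets will come from the patches.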